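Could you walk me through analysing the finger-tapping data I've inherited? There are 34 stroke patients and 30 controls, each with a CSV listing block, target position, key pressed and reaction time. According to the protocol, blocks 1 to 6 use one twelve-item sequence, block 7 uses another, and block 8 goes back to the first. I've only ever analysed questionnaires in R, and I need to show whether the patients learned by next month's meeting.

Your main test is whether patients are slower in block 7 than in blocks 6 and 8. This is a serial reaction time task, and that slowing shows sequence learning, whereas speeding up over blocks 1 to 6 could just be practice with the keys. Once you have one score per person, it's much like questionnaire data.

Using the tidyverse, find the files with list.files(full.names = TRUE) and pass them to read_csv(id = "file"), which stacks them and records their source. Add each person's group with left_join(). Check trial counts, reaction time units, how keys map to positions, and that the target order really changes in block 7.

Number the trials within each person's blocks using row_number(). Mark trials correct when the key matches the target, and save accuracy per block. Then drop errors, each block's first two trials and responses under 100 ms. Avoid a tight upper cutoff, which would penalise slow patients. Use group_by() and summarise() to get each person's median per block, and plot the group averages, looking for a bump at block 7.

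After pivot_wider(names_from = block, values_from = rt, names_prefix = "b"), calculate score = b7 - (b6 + b8) / 2. Run t.test() on the patients' scores, and report the mean and 95% confidence interval. An interval entirely above zero is evidence that they learned as a group. Repeat for controls, then compare groups with t.test(score ~ group, data = scores). A nonsignificant difference doesn't establish equal learning.

That score can understate learning, because people may adapt during block 7 and need a few repetitions to readjust in block 8. Plan a secondary score now: the median of trials 3 to 26 in block 7 minus the same in block 6. It's noisier, and the best window for patients is uncertain, so report both and plot blocks 6 to 8 by twelve-trial repetition to see whether the slowing fades.

Because patients are probably slower overall, repeat the tests with each score divided by that person's baseline reaction time (the average of blocks 6 and 8 for the main score). Use wilcox.test() as a check if a few scores are extreme, and make sure block 8 speeds up again, which argues against fatigue. A mixed model can wait.

For the meeting, show the block plot and a dot plot of individual scores, without labelling individuals as learners, since single scores are noisy. Ask now which hand the patients used, as weakness affects the interpretation.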